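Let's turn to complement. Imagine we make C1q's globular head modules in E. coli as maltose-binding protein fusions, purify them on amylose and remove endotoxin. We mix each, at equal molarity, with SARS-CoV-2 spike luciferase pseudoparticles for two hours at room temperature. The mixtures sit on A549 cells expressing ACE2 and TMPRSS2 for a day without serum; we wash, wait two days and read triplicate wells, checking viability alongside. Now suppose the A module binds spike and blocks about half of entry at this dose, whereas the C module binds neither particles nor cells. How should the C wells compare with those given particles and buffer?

The light in these wells comes from luciferase made by living cells that particles have entered. For C to change it, something in that preparation must alter the number of infectious particles, their entry or the cells' ability to express the reporter.

Could maltose-binding protein interfere by itself? It is bulky, but to obstruct entry it would have to sit on a particle or a cell, and the C fusion, which carries it, binds neither. Free protein at ordinary assay concentrations is far too dilute to hinder particles by crowding. The tag might add to A's obstruction once A has anchored it to spike, but that cannot happen with C.

What else comes along? Endotoxin has been removed, residual maltose has no evident route to blocking spike, and toxicity sufficient to cut the signal appreciably should show in the viability measurement.

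I also wonder whether added protein could raise the signal by protecting particles from loss to plastic during two hours at room temperature. That would matter most for highly purified particles in protein-free buffer. Ordinary pseudoparticle stocks bring protein from the producer culture, even when infection is done without serum, so I expect a little more to add little.

The C wells should therefore read about the same as particles plus buffer, near 100% within well-to-well scatter and with similar viability, while the A wells read about 50%. That result would also show that the shared tag is not sufficient to inhibit entry.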